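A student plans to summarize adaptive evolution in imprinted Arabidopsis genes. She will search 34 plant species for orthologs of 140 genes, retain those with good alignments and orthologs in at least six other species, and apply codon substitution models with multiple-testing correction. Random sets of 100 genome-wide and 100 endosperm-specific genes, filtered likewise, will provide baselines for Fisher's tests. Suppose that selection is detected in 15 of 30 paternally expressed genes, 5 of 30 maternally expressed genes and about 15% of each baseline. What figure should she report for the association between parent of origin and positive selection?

If I follow one of these genes through its history, what the codon model sees is the substitutions it accumulated across many lineages. An old gene has had more branches on which to leave evidence, while a young one may evolve faster but offer less data. So I wonder whether the paternal and maternal sets simply differ in age.

To explain 50% against 17%, age would have to triple detection and be almost completely segregated between the classes, or have a still larger effect if they overlap. Both sets passed the same alignment and ortholog filters, which remove the youngest genes, and nothing given suggests such a split. The maternal rate also sits beside both similarly filtered baselines, so those genes do not look unusually hard to test. Comparing ortholog counts would be an easy check, but I would not expect it to remove the effect.

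I also ask whether the gene was imprinted when those substitutions occurred. It may not have been, because imprinting turns over between species. That limits a causal interpretation, but leaves intact an association with its present status in Arabidopsis.

The direct comparison is paternal against maternal, with odds of 15/15 and 5/25. She should report an odds ratio of 5.0, with an approximate 95% confidence interval of 1.5 to 17 and a two-sided Fisher's p of about 0.013. Alongside it she should give the proportions, 50% and 17%, which make detected selection three times as frequent among the retained paternal genes. The 15% baselines show that this reflects paternal enrichment, with no evident maternal excess.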